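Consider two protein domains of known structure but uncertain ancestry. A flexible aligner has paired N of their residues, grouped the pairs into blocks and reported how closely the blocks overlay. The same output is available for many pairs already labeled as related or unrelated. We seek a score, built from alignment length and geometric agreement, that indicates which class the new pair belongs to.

The usual choice is the reported bent RMSD, but it omits evidence that distinguishes the classes. To see why, write Eₖ(T) for the summed squared Cα distances in block k under rigid motion T. Fitting blocks independently gives

N × RMSD²(bent) = Σₖ min_T Eₖ(T).

Requiring a shared motion gives

N × RMSD²(rigid) = min_T Σₖ Eₖ(T) = N × RMSD²(bent) + D.

Here D ≥ 0, since a shared motion cannot beat each block's own optimum. D measures disagreement in block arrangement. Short fragments recur in unrelated proteins, so the bent term can be small in both classes, whereas D tends to be larger for decoys. Bending discards D. Restricting or penalizing bends yields fewer blocks but still discards the disagreement between them.

We therefore retain the matches, restore the original coordinates and fit one least-squares rotation and translation to all N pairs, trimming none. We score s = RMSD(rigid) − mN, training m and an upper cutoff at the required sensitivity. Large hinge motions also raise D in true homologs, so such pairs need inspection.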